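Histologists tend to take it for granted that formalin and paraffin extinguish fluorescent proteins, and so turn to lengthy antibody staining. Strong reporters can nonetheless be seen directly, probably because a small surviving share is bright enough.

Sequencing laboratories likewise distrust alkaline extraction, which unpairs the DNA strands that their library enzyme needs paired. Some such extracts work well after purification, although nobody knows why. Both groups take a detour around damage that the measurement can tolerate.

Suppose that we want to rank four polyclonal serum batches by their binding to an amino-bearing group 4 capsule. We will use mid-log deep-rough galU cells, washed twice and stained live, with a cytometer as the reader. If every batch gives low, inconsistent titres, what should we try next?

Live staining is this plan's detour, taken to keep aldehyde off the antigen. But polyclonal binding, like the fluorescence and the usable DNA, can survive, although this needs checking for each polymer and serum. Here, moreover, the detour can spoil the result. Unfixed cells can stain poorly, probably through losing capsule that formaldehyde would cross-link by its amino groups, and good sera might be discarded.

The next attempt should use cells fixed before any wash. After one gentle spin, agitate them overnight at room temperature in PBS with 0.5% formalin (about 0.2% formaldehyde). Wash, titrate each serum from 1:500 to 1:10,000, and rank the batches by how well they separate producers from identically fixed polymer-negative cells.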